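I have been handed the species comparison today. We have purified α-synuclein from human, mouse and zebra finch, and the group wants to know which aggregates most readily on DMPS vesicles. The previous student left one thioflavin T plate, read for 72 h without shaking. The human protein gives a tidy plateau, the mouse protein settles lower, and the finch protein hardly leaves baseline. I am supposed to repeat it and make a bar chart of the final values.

What would "final" mean here? A single substitution in the human protein can delay its main rise by 200–300 h, after which it can be some 50 times brighter than wild type. These proteins differ at several positions, so a three-day chart could put them in the wrong order. I don't know that they behave like the human variants, whose timings rest on one laboratory's work, so I need a long pilot.

I'll book 600 h, read every 20 minutes and collect no less than 400 h, using foil-sealed nonbinding plates with 0.01% azide. I'll fix the gain with the human plateau under 1% of full scale so that a late surge stays measurable.

Steady fluorescence can conceal structural change. I'll take a starting circular dichroism spectrum and reserve wells for spectra and electron microscopy at 200, 400 and 600 h.

The slowest protein's last transition will set our future run length. I'll plot rankings at several shared times and repeat late rises with fresh preparations. Any claim about yield will need soluble protein measurements too.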